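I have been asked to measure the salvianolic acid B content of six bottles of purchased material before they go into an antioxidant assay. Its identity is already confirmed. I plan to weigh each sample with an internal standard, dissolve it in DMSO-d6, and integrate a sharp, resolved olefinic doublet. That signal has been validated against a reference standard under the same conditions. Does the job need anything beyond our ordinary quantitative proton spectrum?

A DMSO-d6 spectrum can leave carbon-bound protons out of view. Salvianolic acid O lacks an aromatic and an oxymethine signal in that solvent until a little D2O brings them up as broad singlets. I wouldn't assume B does the same, but if I were deducing its ring substitution and came up short of the formula after allowing for OH and COOH, I would add a few microlitres and count again.

Here, though, the structure is settled, and my answer rests on one doublet whose response has been validated in this solvent. An unseen proton elsewhere would not enter the calculation.

What I need is careful weighing, full relaxation between scans, and consistent integration. Moles of analyte equal moles of internal standard multiplied by the ratio of analyte area to standard area, with each area first divided by the number of protons it represents. Multiplying by molar mass and dividing by sample mass gives the content. I'll run all six in plain DMSO-d6 and quantify from the doublet.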